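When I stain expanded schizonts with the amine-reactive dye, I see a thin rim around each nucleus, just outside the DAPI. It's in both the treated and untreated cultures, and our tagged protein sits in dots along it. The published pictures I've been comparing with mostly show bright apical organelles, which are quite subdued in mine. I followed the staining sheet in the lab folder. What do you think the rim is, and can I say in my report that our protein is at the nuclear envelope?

The rim is most likely the nuclear envelope, possibly with the adjoining ER, which is continuous with it. Its presence in both cultures argues against a treatment effect. However, the dye is not a specific envelope or lipid marker, so for now I would write: "The tagged protein localises to puncta at the nuclear periphery, along an NHS ester-labelled rim consistent with the nuclear envelope."

The rim and the subdued apical organelles probably share a cause. I would consider these explanations:

- The staining buffer is my first suspect. See whether the sheet dilutes the dye in BSA, perhaps with the secondary antibodies. In expanded Plasmodium blood stages, DyLight 488 NHS ester in PBS with 3% BSA outlines the nuclear envelope, parasite plasma membrane and red cell membrane, so look for those other outlines too. In plain PBS it emphasises protein-dense structures such as rhoptries, even if the gel was blocked in BSA beforehand. The mechanism is unknown, and other dyes may behave differently.
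- Your dye may differ from the published one. Charge and hydrophobicity affect which compartments stand out, so compare the exact fluorophores.
- Your schizonts may be younger. Rhoptries become prominent late, so compare fully segmented parasites.

The quickest test is to split an unstained gel, staining one half by the sheet and the other with the same dye in plain PBS, matching the concentration and time. Compare parasites of the same stage. If the apical organelles brighten and the rim recedes, the diluent explains the difference. In that case keep your version, since it shows the boundary you need for this question.

To strengthen the claim, co-stain with BODIPY TR ceramide at about 2 µM overnight, provided that channel is free, or use an antibody to BiP, which marks the perinuclear ER. A nucleoporin marker would test whether the dots are pores. Use single optical sections and line profiles across the rim, and include an untagged parasite control. If the dots sit on an independently marked envelope, you can say "at the nuclear envelope", though not which membrane. Record the dye and buffer, including any BSA, in your methods either way.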